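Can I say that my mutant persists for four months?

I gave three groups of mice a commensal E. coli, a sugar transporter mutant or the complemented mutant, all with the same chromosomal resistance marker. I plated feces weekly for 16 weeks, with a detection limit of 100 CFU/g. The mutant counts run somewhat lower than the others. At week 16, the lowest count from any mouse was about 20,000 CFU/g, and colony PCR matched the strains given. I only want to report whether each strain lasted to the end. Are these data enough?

Best answer: Yes, your fecal counts support that claim.

Pellets become a poor guide to persistence when they turn negative. A strain can go undetected in feces for many weeks while surviving inside the intestine, so anyone claiming that it has been lost needs to plate contents from separate gut segments at necropsy.

Your lowest final count, however, is about 200 times the detection limit. You have no negative animals whose status needs resolving. Bacteria shed at that level four months after dosing are not leftover inoculum passing through, and you have confirmed their identity.

Go ahead with the ordinary analysis. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × pellet mass), and plot each mouse over time on a log scale. Report that all animals in all three groups were positive at week 16. If you also compare final counts, Kruskal–Wallis followed by Dunn's test suits small groups. Describe any difference as a difference in fecal load, since pellets do not reveal where the bacteria live.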